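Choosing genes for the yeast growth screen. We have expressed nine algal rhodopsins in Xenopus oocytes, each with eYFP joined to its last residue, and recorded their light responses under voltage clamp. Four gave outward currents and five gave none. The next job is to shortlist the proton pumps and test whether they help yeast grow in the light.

1. Mark the five silent genes as undetermined. A directly attached C-terminal fluorescent protein, or even a small epitope, can silence a working pump.
2. Record each untagged, to expose tag interference.
3. In the same batches, test a version with an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Untagged protein alone may barely reach the surface. This design rests on essentially one protein, so compare both.
4. Shortlist afterwards. Grow yeast with untagged protein unless the tagged form has proven activity.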